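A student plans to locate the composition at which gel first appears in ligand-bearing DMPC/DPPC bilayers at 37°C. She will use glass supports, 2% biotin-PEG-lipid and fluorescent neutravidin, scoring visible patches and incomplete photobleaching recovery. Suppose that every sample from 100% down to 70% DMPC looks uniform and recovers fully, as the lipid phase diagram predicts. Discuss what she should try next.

Model answer: Her prediction describes an unmodified material, while her tests detect only large or disconnecting structures. Wherever modification can shift a nearby transition, such evidence may agree and still miss its onset.

Bound neutravidin apparently induces gel nanodomains at the DPPC-rich end of this series. They lie below optical resolution, and anchors pass between them. Simply adding DPPC until recovery fails would locate where the fluid disconnects, overstating the single-phase range.

She should therefore revisit the same compositions. From each recovery half-time t and bleach radius w, she should calculate D = 0.224w²/t and compare it with equally loaded pure DMPC. A dip below the plateau, plausibly between 80% and 70% DMPC, would suggest obstacles. Around that dip, she should perform atomic force microscopy at 37°C before and an hour after neutravidin addition, then test whether warming reversibly removes any new domains.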